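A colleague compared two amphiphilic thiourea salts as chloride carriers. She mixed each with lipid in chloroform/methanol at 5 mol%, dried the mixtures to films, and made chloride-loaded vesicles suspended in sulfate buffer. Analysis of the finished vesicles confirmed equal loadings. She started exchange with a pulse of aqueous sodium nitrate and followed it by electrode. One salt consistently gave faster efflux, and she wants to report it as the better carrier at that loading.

Her comparison is sound. With compounds of this kind, a reviewer should ask how they reached the membrane. When a self-associating salt is added to finished vesicles, the stock solvent can affect its apparent activity, and a negative from plain water deserves a repeat from DMSO. That effect is not seen consistently, so people who dose from stocks should look for it with a side-by-side test.

Here, both salts were built into the lipid film, and their presence in the vesicles was confirmed. There was no transporter stock to deliver during the run. The aqueous pulse contained only sodium nitrate, which supplies the exchange anion and forms no amphiphilic aggregates. Repeating the work from DMSO stocks would add nothing to the claim she is making.

She should finish the usual analysis by normalizing each trace to total chloride after detergent lysis, subtracting the efflux from carrier-free vesicles, and comparing initial rates across replicates. She can then report the ranking with its uncertainty, stating that both carriers were preincorporated at 5 mol%.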